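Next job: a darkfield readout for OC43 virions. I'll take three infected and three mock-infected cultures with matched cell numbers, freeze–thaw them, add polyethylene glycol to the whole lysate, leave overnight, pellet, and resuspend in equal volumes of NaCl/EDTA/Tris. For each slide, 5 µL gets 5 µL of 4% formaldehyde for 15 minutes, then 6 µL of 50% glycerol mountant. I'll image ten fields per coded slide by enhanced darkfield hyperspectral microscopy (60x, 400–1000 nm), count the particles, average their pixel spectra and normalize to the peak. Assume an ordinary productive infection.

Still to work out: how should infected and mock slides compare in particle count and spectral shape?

Expect both sets of slides to be crowded with particles and to give broad, largely overlapping spectra. Infected counts may differ from mock, but the difference won't be a virion count, and the averaged spectrum won't be an OC43 spectrum.

The deciding question is how much of the pellet is anything other than virus. A little carryover would be tolerable if virions supplied most of the scattered light. Here, though, PEG goes into whole freeze–thaw lysate with no clearing spin. Nuclei, organelles and membrane fragments will pellet anyway, and PEG brings down vesicles and protein complexes with them. Both infected and mock cultures supply all of this.

Size makes matters worse. A virion is roughly 100 nm across, and scattering from small particles rises approximately with the sixth power of diameter. A 300 nm fragment of similar refractive index is therefore roughly hundreds of times brighter. Virions will be present, but many will be lost against the background or caught in mixed clumps, which formaldehyde then fixes. Dissolved PEG itself should contribute little.

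Subtracting the mock won't solve this, because infection changes cell death, membrane structure and vesicle release, and so changes the debris. Peak normalization removes brightness differences, and any remaining shift in shape could simply reflect clump size. Neither virions nor most debris have distinctive bands over 400–1000 nm. Coding slides and imaging ten fields reduce bias and sampling error but can't identify the particles.

Change the preparation before imaging. Start from clarified, filtered culture supernatant, purify on a density gradient, and take the same fractions from mock cultures. Include a reagent-only slide, locate the viral fractions by RT-qPCR, and confirm particle identity with OC43 immunolabelling on a parallel slide. As written, the experiment compares precipitated cell lysates.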